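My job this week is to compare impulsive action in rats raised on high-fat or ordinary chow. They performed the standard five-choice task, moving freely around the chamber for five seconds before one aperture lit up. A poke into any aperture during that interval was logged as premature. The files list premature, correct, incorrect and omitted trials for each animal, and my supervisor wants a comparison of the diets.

Early pokes can understate impulsivity when an animal must hold a position until the cue, because it can withdraw and return without completing a response. Those withdrawals then deserve their own score. Here, however, the rats moved freely while waiting, so there was no hold to break and there are no such events to recover.

I will use the usual measure, dividing each rat's premature trials by the sum of its premature, correct, incorrect and omitted trials and multiplying by 100. Then I will compare diets and report the difference with its confidence interval.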